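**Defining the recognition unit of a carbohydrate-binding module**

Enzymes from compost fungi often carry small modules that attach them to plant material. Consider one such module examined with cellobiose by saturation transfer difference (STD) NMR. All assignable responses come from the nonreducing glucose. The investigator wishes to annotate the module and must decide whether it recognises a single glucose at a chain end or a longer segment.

This spectrum cannot settle the annotation. An apparently silent second residue may furnish nearly a third of the interface, because hydroxyl contacts and overlapped protons escape observation.

Compare cellobiose with methyl β-glucoside and a linkage isomer, such as gentiobiose, keeping concentrations and acquisition settings identical. Responses from all three establish that one glucose is sufficient. A response from cellobiose alone implicates the second residue and its linkage. Negative results apply only at the concentration tested and warrant an independent binding assay, since slow dissociation also suppresses STD.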